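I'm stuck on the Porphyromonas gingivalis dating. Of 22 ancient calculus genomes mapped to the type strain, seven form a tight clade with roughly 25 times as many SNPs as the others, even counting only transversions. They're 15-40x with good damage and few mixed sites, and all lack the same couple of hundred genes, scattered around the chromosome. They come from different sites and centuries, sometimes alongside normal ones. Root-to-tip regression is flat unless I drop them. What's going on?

Those seven are most likely a different organism, a sister species or deeply diverged Porphyromonas lineage whose reads map to P. gingivalis because it is the nearest reference on offer. Good damage shows they're ancient, and few mixed sites suggest one dominant population, but neither confirms the species. The shared missing genes are probably absent from that lineage or too divergent to map. Their SNPs accumulated long before your sampling window, so the long stem swamps the root-to-tip signal.

The quickest test is to map all 22 competitively against several P. gingivalis genomes, P. gulae and other oral Porphyromonas, including metagenome-assembled genomes, and compare edit distances. If the seven prefer another genome, you have a candidate. If they fit everything poorly, the lineage may be unsampled. To settle it, assemble and bin the best two or three separately, aiming for 90% completeness and under 5% contamination, and calculate average nucleotide identity with skani or FastANI. Below about 95% to P. gingivalis supports a separate species, while a higher value suggests a deep lineage within it. Confirm that they form their own clade in a genus-wide marker gene tree, especially at a borderline 93-95%. Use assemblies for this, because a mapped consensus is biased towards the reference.

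The less likely alternative is extensive shared recombination, which would concentrate the extra SNPs in blocks, whereas a separate lineage raises SNP density throughout. A sliding-window plot separates the two. Hypermutation fits poorly, since it should give long individual branches rather than a tight clade persisting for centuries.

For dating, exclude the seven and report why. Use the remaining 15 with modern genomes, and mask recombination with Gubbins or ClonalFrameML, as P. gingivalis recombines heavily. Confirm the signal with a date-randomisation test or BETS before trusting BEAST estimates. Also check those 15 for low levels of the divergent lineage's alleles, particularly at sites where both occur.

Remap the seven to their own best assembly and analyse them separately, including for gene content, or their missing genes could look like later gains by P. gingivalis. In Tannerella, the sister species Candidatus T. abscondita lacks the virulence factors prtH and forsylisin, and so mimics an early, less virulent T. forsythia. An unrecognised lineage persisting across sites and centuries could be a result in its own right.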